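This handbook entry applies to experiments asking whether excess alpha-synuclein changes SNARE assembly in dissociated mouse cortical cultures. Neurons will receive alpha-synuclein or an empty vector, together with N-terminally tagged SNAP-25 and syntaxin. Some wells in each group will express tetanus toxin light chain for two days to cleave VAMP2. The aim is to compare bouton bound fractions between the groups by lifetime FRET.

1. Set zero with donor-only boutons in each group. Toxin-treated cortical boutons normally stay about 12–16% bound, so subtracting them removes real signal.
2. Match acceptor expression across the paired-tag wells, because it affects the bound fraction.
3. Confirm that treated shafts reach the donor-only level, which shows bulk cleavage.
4. Measure each group's treated boutons separately, since alpha-synuclein might change the remainder.
5. Label that remainder toxin-resistant FRET, because it demonstrates neither binary complexes nor readiness to release.
6. Judge alpha-synuclein's effect from the toxin-free wells, measured against donor-only.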